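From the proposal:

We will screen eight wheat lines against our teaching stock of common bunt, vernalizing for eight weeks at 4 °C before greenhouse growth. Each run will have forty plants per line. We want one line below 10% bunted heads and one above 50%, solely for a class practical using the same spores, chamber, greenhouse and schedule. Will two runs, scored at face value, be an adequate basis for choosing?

Review: I paused over resistance being rated in artificially raised organisms, which are often unusually easy to overcome. Heartworm larvae from culture yield to drug levels that host-grown larvae tolerate, probably because they are feeble. Wheat chilled at length and grown indoors can similarly exceed 10% bunt while resisting in the field, probably an effect of the cold.

That may well happen to your lines. It produces a wrong answer only when the score is carried to another environment, though, and your students will use the very conditions you are testing.

Go ahead with two runs and unadjusted scores. Randomize the pots, count every head with a bunted spikelet, and choose the two lines that meet your limits most comfortably in both runs.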